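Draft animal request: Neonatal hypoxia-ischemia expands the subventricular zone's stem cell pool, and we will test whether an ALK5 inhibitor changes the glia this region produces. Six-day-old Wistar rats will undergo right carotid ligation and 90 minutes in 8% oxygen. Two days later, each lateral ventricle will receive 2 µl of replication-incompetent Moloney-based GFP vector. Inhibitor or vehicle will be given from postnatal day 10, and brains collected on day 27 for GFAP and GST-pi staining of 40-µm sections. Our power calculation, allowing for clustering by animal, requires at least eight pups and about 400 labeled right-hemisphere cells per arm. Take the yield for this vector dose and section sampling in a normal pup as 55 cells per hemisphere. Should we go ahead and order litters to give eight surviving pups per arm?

Eight pups at 55 cells each gives 440, so the plan works provided the yield stays at or above 50. But 55 describes a normal hemisphere, and every cell I need comes from the ligated side. A drop of just over 9% would put me short.

Dose and section sampling are already built into that figure, as is ordinary vector silencing. Mortality is covered by specifying survivors, and clustering is in the power calculation. That leaves the injury itself.

It's tempting to think an expanded stem cell pool makes 55 conservative. However, a Moloney vector labels only cells that divide during the few hours it remains active, so what matters is how many are cycling within reach of the ventricle on day 8. Hypoxia-ischemia also kills subventricular progenitors, and stem cells are a small, relatively slowly dividing share of the region. Their expansion doesn't guarantee more targets two days after the insult. The labeled progeny must then survive until day 27 in a hemisphere that may lose substantial striatum and white matter. Reactive proliferation could outweigh those losses, but I can't get the net effect from these facts. The inhibitor starts after labeling, so it shouldn't alter infection, though it could change how many descendants remain.

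I can't predict a shortfall, but I'm fairly sure a margin of five cells per pup is too thin to carry over from healthy to injured tissue, especially when I wouldn't learn the answer until all the brains were cut.

I wouldn't fix the order at eight per arm yet. I'd first take one litter through the full protocol, split between inhibitor and vehicle, and count labeled right-hemisphere cells. Then I'd size the main order to reach 400 at the lower of the two yields, keeping eight survivors per arm as the minimum.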